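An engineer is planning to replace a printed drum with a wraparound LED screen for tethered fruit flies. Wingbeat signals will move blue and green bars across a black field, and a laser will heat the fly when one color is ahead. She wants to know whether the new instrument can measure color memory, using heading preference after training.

The usual choice is to draw the bars at eye level, but that risks making a sound instrument look useless. Avoidance during training requires only a reaction to heat, so it cannot validate the display. Later preference depends on height: with backlit prints on black, it is nearly absent at eye level and greatest around 20° above. Head pitch shifts the image on the eye, so it must be fixed too. LEDs may change the best angle. She should therefore level the heads, interleave groups at 0° and +20°, and choose by laser-off preference.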